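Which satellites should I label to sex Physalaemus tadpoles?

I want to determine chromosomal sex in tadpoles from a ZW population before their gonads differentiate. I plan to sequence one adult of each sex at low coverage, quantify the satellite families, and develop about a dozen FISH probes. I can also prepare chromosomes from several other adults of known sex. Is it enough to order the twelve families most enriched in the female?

Your abundance values will come from reads sampled across all chromosomes and then pooled by family. That pooling discards location, which is much of what you will use to sex a tadpole.

A family with no sex bias can mark the long arm of Z and the short arm of W. One with a large W cluster and a small Z cluster can also score about 1, because shared autosomal copies dilute the difference. Even the most enriched family can be an autosomal polymorphism. All three happen in P. ephippifer, though each rests mainly on one family. The arm difference is absent from related lineages with less differentiated sex chromosomes, so check your own population.

1. Express each family's abundance as a fraction of its library, and divide the female value by the male value.
2. Label the highest-ratio family and two or three highly or moderately abundant families near 1. Consider the very commonest too, although they may be dispersed or mark every centromere.
3. Hybridize each to several adults of each sex, including both sequenced frogs. This is how you catch an autosomal variant posing as sex linkage.
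4. Compare position and strength on Z and W, accepting only differences that hold across animals.
5. Queue the remaining biased families, beginning with the most abundant female-biased and male-biased ones. These can mark both sex chromosomes, with an extra site on only some Z chromosomes, so don't mistake two unlike Zs for ZW.
6. Keep rare families with a ratio of at least 2 or no male reads further down the queue. They are unproven in frogs but give W-exclusive probes in the fish Megaleporinus macrocephalus.

Let the first slides settle the remaining order. If only the biased probe works, map more biased families without discarding the others. If an unbiased probe works or your top hit is autosomal, spend a substantial share on highly and moderately abundant families at any ratio.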